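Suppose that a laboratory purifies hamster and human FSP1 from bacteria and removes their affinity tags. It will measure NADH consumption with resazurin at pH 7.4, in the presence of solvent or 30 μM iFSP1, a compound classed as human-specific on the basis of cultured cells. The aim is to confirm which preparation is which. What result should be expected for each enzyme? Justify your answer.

Model answer: The prediction depends on a classification made in one kind of experiment being used in another. Failure to affect a species' cells does not establish that its isolated enzyme is immune. There may be only a finite span of concentrations over which one enzyme responds and the other does not.

The human preparation should be almost silent, since its IC50 is about 0.33 μM. The hamster result cannot be deduced from the label. Partial inhibition is plausible, and anyone requiring full activity could wrongly reject the preparation.

The grounds for suspicion come from mouse FSP1. Despite sparing rodent cells, iFSP1 inhibits the purified mouse enzyme in this assay with an IC50 of about 13 μM. Roughly 30% should remain at 30 μM, and mouse is better distinguished from human near 2 μM. With no established mechanism, these figures cannot simply be assigned to hamster.

The laboratory should titrate verified hamster and human proteins from 0.01 to 100 μM, within solubility and at constant substrate levels, then test near √(human IC50 × hamster IC50), provided that repeated runs give separate ranges.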